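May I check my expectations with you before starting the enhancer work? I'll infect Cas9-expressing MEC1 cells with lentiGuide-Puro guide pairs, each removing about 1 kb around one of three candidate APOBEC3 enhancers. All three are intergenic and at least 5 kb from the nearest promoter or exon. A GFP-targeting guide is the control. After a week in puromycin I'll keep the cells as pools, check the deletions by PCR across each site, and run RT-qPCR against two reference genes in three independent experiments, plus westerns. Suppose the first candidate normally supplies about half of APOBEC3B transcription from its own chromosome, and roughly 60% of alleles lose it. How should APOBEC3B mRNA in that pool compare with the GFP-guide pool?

The calculation starts with each allele's output. An enhancer acting in cis affects only its own chromosome, so the 40% of alleles retaining it contribute fully and the 60% losing it contribute half. The total is 0.40 + (0.60 × 0.50) = 0.70, however the deletions are distributed among cells.

One possible complication is editing beyond the intended deletion. Larger lesions could reach a promoter or exon, but they would have to extend at least 5 kb, and such events are usually a small minority. Even complete silencing of APOBEC3B on a tenth of the deleted alleles would only move the result from 0.70 to 0.67. Small indels at the flanking cuts, or inversions, should mostly preserve enhancer activity.

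A second is that APOBEC3 transcripts are closely related, so cross-amplification could dilute the change. If an unaffected relative supplied half the control signal, the apparent decrease would shrink to 15%. Primers placed on distinguishing bases routinely prevent this, making it a matter of ordinary primer validation. Timing is also unlikely to hide the effect, since a week allows ample turnover of existing mRNA, provided the 60% figure describes the pool at harvest.

APOBEC3B mRNA should therefore be about 70% of the GFP-guide level, a decrease of roughly 30%. With efficient amplification, that is a normalised Ct about half a cycle later, which is modest but measurable with careful qPCR. A corresponding protein decrease may be difficult to resolve by western blot.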